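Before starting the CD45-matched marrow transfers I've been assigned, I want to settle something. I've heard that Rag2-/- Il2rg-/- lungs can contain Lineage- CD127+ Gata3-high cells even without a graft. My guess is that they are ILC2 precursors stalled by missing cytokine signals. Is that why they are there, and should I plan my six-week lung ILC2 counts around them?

They do occur in some mice, lacking ST2 and CD25, but my explanation is only a possibility. Cells slipping past the lineage cocktail, or nonspecific staining, could also account for them. Regardless, Gata3 alone won't prove donor origin.

Other labs' findings conflict, so I'll compare about three of our own conditioned, ungrafted hosts with a wild-type lung. If that double-negative background appears, requiring both ST2 and CD25 gives me a workable gate for mature donor ILC2s. I'm reserving the controls and ordering both antibodies.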